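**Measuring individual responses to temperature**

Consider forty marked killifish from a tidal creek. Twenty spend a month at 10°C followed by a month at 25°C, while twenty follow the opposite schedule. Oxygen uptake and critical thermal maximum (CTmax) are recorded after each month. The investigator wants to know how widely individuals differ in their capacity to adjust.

Thermal history can persist unequally in the two directions. Previously warmed and tested killifish may keep roughly 1°C of additional tolerance, with depressed metabolism, through a month of cold, whereas prior cold has no apparent effect on warm values. Opposite schedules therefore cannot cancel the error.

Estimate the difference between schedules at each temperature, with confidence intervals. If only cold values differ, use first-month data for the mean response. Compare individuals within schedules. In future, test cold first or extend the cold stay to six to eight weeks. That duration is unvalidated, so verify a plateau in spare fish.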